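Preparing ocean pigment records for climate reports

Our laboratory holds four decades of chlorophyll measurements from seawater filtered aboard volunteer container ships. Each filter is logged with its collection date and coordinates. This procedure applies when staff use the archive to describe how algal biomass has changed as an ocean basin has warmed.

Shifting ship tracks can hide, reverse or inflate a basin's warming trend, even after correction for latitude and month.

1. Extract sampled cell-months and all basin cell-months from one temperature product, so instrument differences cannot interfere.
2. Bin and weight the sampled set like the chlorophyll, so it represents your analysis.
3. Fit both with month effects, centered latitude and year, so the slopes are comparable.
4. Compare year slopes and intervals, because matching averages cannot establish matching warming.
5. If disagreement persists, confine claims to sampled waters, because attribution to basin warming needs further evidence.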